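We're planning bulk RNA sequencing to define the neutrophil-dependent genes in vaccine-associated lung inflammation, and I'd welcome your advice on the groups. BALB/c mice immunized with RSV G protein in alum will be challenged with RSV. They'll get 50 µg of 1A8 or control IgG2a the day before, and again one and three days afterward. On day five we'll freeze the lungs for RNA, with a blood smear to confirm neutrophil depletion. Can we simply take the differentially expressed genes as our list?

That comparison gives you genes that respond to anti-Ly6G treatment. In these mice the treatment reduces lung eosinophils as well as neutrophils, and bulk RNA will reflect both losses. A smear showing that neutrophils are gone cannot separate them.

Keep the same lobe from every mouse fresh for absolute cell counts. Leave Ly6G out of the definitions of both populations, since many eosinophils in these lungs bear it and the injected antibody can block staining. Eosinophils are the high-side-scatter cells that are CD11b-positive, Siglec-F-positive and CD11c-low. Confirm the assignments by cytospin.

Then sequence two more groups, one given anti-CCR3 clone 6S2-19-4 and one its rat IgG2b control. Use 100 µg in 200 µL PBS intraperitoneally, the day before challenge and two days after it. Your counts should show neutrophils spared and eosinophils reduced at least as far as with 1A8.

Compare each antibody with its own control. Genes that move the same way with both could reflect eosinophil loss, so leave them unassigned. Build your neutrophil list from those that change with 1A8 and stay unchanged after adequate eosinophil depletion.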